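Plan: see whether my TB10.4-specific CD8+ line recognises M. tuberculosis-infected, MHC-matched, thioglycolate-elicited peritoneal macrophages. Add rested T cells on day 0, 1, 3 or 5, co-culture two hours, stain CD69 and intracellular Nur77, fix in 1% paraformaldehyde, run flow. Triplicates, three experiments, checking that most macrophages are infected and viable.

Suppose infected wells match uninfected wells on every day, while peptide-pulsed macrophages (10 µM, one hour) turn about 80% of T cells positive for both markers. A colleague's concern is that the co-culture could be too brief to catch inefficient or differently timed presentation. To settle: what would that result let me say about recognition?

Let's draw two clocks, one for the macrophage and one for the T cell. The macrophage has been processing antigen since infection, so the two hours only need to cover T cell settling, contact and marker induction. Nur77 and CD69 rise within roughly one to two hours of receptor engagement, and our 80% peptide response shows that contact, signalling and staining all work within that window.

Could we miss differently timed presentation? We sample days 0, 1, 3 and 5, so display within that period would have to appear and vanish between samples across nearly all the macrophages. With a persistent, imperfectly synchronised infection supplying antigen, that is unlikely.

Inefficient presentation deserves a little more thought. A 10 µM pulse loads far more peptide than natural processing does, so it shows that our cells can respond without defining their detection limit. However, previously activated CD8+ cells can respond to very few complexes, and most of the macrophages they touch will be infected. If there were appreciable recognition, we would expect at least a small positive population or a shift in intensity on some day. Longer contact might accumulate rare encounters, but it is unlikely to uncover a strong response that was wholly invisible at two hours. It would also let cytokines raise CD69 independently of antigen.

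So we can say that this TB10.4-specific line does not detectably recognise these infected macrophages at the times tested through day 5, despite responding well to its peptide. The two-hour co-culture is adequate for that conclusion. We cannot say that no epitope is displayed, or extend the result to other T cell receptors, other presenting cells or the lung. A peptide titration would put a number on sensitivity, but the negative result stands without it.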